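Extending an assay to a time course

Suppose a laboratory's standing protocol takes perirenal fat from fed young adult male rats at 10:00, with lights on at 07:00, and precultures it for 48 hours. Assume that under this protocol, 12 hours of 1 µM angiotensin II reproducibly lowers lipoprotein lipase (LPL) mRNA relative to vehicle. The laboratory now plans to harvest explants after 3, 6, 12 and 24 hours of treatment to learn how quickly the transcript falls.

The existing protocol is the right basis for this experiment. Donor conditions become a concern when an active hormone might be mistaken for an inactive one. Perirenal fat from fed males responds when collected 6 or 12 hours after lights-on, but shows no detectable LPL mRNA suppression when collected at lights-on, at mid-dark or after a 12-hour fast. A laboratory starting from nothing would therefore choose fed donors and the six-hour point.

This laboratory, however, already obtains reproducible suppression against vehicle. Mid-morning collection is not established in general, and it is unclear whether collection time matters after two days of culture, but neither question needs answering here. Whatever the reason, tissue prepared in this way responds, and there is no need to move the dissection or compare collection times.

Each rat's fat should be divided among all four durations, with a matched vehicle for each, and the familiar 12-hour treatment should serve as the reference. The laboratory should keep its 10:00 collection and 48-hour preculture, and plot the ratio of treated to vehicle expression against treatment duration.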